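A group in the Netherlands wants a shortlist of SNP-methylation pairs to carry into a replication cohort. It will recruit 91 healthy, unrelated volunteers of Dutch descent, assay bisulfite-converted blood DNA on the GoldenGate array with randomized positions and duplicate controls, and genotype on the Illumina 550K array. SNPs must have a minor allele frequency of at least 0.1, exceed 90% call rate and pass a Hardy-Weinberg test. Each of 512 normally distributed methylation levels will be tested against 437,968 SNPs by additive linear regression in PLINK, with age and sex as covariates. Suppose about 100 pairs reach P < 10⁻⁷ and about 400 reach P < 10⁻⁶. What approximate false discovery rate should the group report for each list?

Let's start with what chance alone gives us. We have 512 × 437,968 tests, or about 224 million, nearly all null. We therefore expect about 22 false pairs below 10⁻⁷ and 224 below 10⁻⁶, provided the P values are calibrated. Normally distributed traits and common alleles make that reasonable, even with 91 people.

Could hidden ancestry add many more? To double those counts, we'd need test statistics inflated by roughly 5% across the traits. That would require ancestry to explain appreciable variation in both genotypes and methylation, which is unlikely in a small, unrelated sample of Dutch descent. Genotype principal components and QQ plots give us an easy check.

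What about linkage disequilibrium? Correlated SNPs make hits arrive in clumps, widening the uncertainty, but they don't change the expected number of false pairs. We just shouldn't describe pairs as independent loci.

So the group should report an approximate false discovery rate of 22% for the 100-pair list (22/100) and 56% for the 400-pair list (224/400). We'd expect about 78 and 176 real associations, respectively. The stricter list is the better replication shortlist, since about two thirds of the additional 300 pairs would be false.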